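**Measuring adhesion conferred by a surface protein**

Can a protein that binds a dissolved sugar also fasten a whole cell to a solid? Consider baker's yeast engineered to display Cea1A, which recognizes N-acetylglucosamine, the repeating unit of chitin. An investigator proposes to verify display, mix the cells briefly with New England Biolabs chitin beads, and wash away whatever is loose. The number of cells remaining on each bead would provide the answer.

Partially digest the beads with chitinase before adding any cells. On these beads as sold, Cea1A-displaying baker's yeast fail to adhere specifically in a short assay, whereas after digestion nearly all the displaying cells that remain after washing are attached. Verifying display therefore does not protect against a false negative.

Use a mixture of endo- and exochitinases from Trichoderma viride, then wash out the soluble products. Keep an undigested portion for comparison. Offer both portions to displaying and non-displaying cells in medium containing 10 mM CaCl₂, wash twice, and compare attached cells per bead across ten microscope fields. Non-displaying cells adhere poorly even after digestion. Cea1A also makes yeast aggregate, so distinguish clusters from true bead contact.

A reader might ask, "Can I count on this working with my own beads?" For these cells and this product, the treatment works, but the right dose and duration have not been pinned down. Try 0.1–1 mg/mL enzyme at pH 6 and 25 °C for 15, 60 and 240 minutes, and keep the condition that best separates the two strains.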